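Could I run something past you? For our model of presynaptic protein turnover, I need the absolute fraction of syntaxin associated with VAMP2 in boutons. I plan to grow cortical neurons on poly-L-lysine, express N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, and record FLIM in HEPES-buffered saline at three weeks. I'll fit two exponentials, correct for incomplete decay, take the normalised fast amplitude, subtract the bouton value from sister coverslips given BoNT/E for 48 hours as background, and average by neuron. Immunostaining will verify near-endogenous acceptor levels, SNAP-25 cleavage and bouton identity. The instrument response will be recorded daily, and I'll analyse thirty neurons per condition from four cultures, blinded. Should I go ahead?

We need to ask what the fast amplitude counts. At best, it is the fraction of tagged syntaxin lying close to a working Venus. Incomplete decay and instrument drift could distort it, but both are covered. Donor decay that is not quite single-exponential, and chance proximity in crowded membranes, add a background that a suitable control can largely remove.

Now let's draw syntaxin bound to the neuron's own VAMP2. That complex has no acceptor, so it joins the slow component and counts as free. If near-endogenous expression means one tagged VAMP2 per native copy, we miss roughly half the complexes, and immature Venus hides more. Immunostaining confirms sensible expression but does not correct this loss. Native syntaxin matters less, provided the tagged protein behaves like it. The N-terminal tags raise another concern, because syntaxin's Habc domain and flexible linker may hold some bound donors beyond transfer range.

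Does BoNT/E give us a true zero? It removes the last 26 residues of SNAP-25, blocking fusion, but partly zippered complexes can still form, and already assembled complexes resist cleavage. Seeing cleaved SNAP-25 therefore does not show that syntaxin and VAMP2 have separated. Two days of toxin may also alter bouton health and composition. We risk subtracting real association from a number that is already too low.

I would not use this as an absolute fraction yet, and I am confident that underestimation is a substantial risk. We should make two changes. First, replace the toxin baseline with an assembly-defective Venus-VAMP2, matched for vesicle targeting and abundance. Second, calibrate the fraction of complexes we can detect, combining the measured tagged share of bouton VAMP2 with the fast amplitude of fully assembled complexes carrying the same tags. We can then correct for both losses and give the model a range, since geometry in boutons may differ from our standard.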